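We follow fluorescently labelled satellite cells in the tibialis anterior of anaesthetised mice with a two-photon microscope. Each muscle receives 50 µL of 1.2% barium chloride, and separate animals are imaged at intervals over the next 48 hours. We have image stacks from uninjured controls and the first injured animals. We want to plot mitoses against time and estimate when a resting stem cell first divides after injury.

The detail that matters is the 50 µL injection paired with a two-day imaging window. Barium chloride kills satellite cells as well as fibres, and a microscope can follow only the survivors.

Suppose a region begins with N cells, of which a fraction s survives. Let F(t) be the fraction of survivors that have divided by time t. Then:

First divisions by time t = N × s × F(t).

Both s and F depend on the volume injected. Even 10 µL leaves s near one-half at 18 hours. At 50 µL, s is much smaller and F rises later. Dividing mitoses by the surviving cell count cancels N × s, but leaves the delay in F untouched. The correction must therefore be made at the injection.

1. Give every injured muscle 10 µL of 1.2% barium chloride, with anaesthesia and analgesia. By convention, use a microsyringe and 30-gauge needle, deliver lengthwise over about ten seconds while withdrawing, and pause before exiting.
2. Image pilot animals at 18 and 48 hours, together with uninjured mice.
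3. Estimate s as the 18-hour count divided by the uninjured count. Swelling changes cells per field, so confirm it on whole cross-sections stained for Pax7. Review delivery if s is far below one-third.
4. Inspect several levels and confirm that the imaged region was damaged. Fix missed patches through needle placement first.
5. Calculate muscles needed as cells to be tracked divided by a low pilot estimate of trackable cells per muscle.
6. Present counts with the division curve. Ki67 staining shows cycling and cannot substitute for an observed mitosis.

Normal healing later would not vindicate 50 µL, because the volume effect on proliferation fades by about day four. Evidence for 10 µL is limited, and neither the best volume nor the delay in hours is established. Closely spaced imaging at both volumes would show the delay in your own mice.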